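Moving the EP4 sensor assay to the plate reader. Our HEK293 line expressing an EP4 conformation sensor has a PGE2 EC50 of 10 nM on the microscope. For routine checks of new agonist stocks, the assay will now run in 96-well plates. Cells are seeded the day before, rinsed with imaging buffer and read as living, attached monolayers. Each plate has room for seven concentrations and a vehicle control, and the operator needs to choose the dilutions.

1. Check the preparation. Prostanoid receptors often lose affinity when cells are disrupted, with EC50 values roughly 10 to 30 times higher in membranes. Laboratories report mixed results, so measure that shift if you ever use membranes. These monolayers are intact, so no allowance is needed.
2. Use seven half-log concentrations from 0.3 to 300 nM, because the microscope value of 10 nM remains the right centre.
3. Subtract the vehicle response and confirm a plateau, since normalization needs a true maximum. Then fit the curve as usual.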